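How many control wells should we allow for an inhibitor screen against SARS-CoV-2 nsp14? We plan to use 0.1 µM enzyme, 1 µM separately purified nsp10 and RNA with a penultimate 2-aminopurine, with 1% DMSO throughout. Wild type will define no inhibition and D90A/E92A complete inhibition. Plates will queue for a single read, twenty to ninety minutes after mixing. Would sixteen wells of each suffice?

Solvent effects are what most people would query, but your DMSO is matched everywhere.

Of more consequence is that one end of your scale is assumed to stand still. A reference that reacts slowly moves with time, and replication merely measures that bias more precisely. Should your mutant keep cutting after wild type finishes, later plates will have narrower windows, and strong compounds could score above 100% inhibition. You might then add replicates to cure a timing problem.

D90A/E92A cannot simply be taken as zero. It can show a lag followed by nsp10-dependent reporter release, though other labs' FRET and gel assays show none, for reasons nobody has established.

Before fixing the layout, record a pilot continuously for ninety minutes, with RNA only, nsp10 only, each nsp14 only and both mixtures at screening concentrations. If the mutant mixture rises, a similar rise from either ingredient implicates contaminating RNase. Dependence on mixing favours intrinsic activity, without ruling out wild-type carryover. Verify by gel. Then define complete inhibition with enzyme-free wells, stagger the starts so that every plate is read at the same age before wild type plateaus, and choose the replicate number from those controls' scatter.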